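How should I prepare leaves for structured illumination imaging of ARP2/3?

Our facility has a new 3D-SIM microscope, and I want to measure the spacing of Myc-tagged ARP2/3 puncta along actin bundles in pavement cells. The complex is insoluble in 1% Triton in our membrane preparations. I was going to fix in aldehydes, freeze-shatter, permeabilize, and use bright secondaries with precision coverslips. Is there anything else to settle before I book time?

Settle retention first, because no reconstruction recovers protein that has left the sample. Insolubility in membrane preparations does not stop ARP2/3 from being extracted after aldehyde fixation, and missing puncta would inflate your spacings.

Add the crosslinker MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester), freshly diluted from dry DMSO, to two successive room-temperature baths. Make both in PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) plus 0.05% Triton, free of Tris, glycine and thiols.

1. Treat with 400 µM MBS for 20 minutes before any aldehyde touches the tissue.
2. Continue for an hour with 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde.

Once washed and shattered, the tissue can take an hour of 0.1% Triton in PBS, followed by glycine washes and antibodies. Simply choosing a gentler detergent has not been validated.

Support for MBS is limited and qualitative, so compare treated, untreated and untagged leaves at matched confocal settings first, scoring only actin-positive cells. Stick to vacuolated pavement cells, as young trichomes stain unreliably.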